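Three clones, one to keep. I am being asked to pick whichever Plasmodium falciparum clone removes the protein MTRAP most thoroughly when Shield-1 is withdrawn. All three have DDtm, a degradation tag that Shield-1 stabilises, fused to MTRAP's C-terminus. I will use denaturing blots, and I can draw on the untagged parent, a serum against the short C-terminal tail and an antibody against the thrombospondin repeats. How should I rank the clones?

The natural first move would be to withdraw Shield-1, probe with the tail serum and keep the clone with the emptiest lane. But on denaturing blots of this parasite, that serum sees native MTRAP and misses MTRAP-DDtm even while the fusion is there. A clone that degraded nothing could look perfect. The tag might disturb the few sites that the serum binds, although that is only a guess.

So my ranking has to rest on the repeat antibody, which binds away from the tag and does show the full-length fusion. It misses a small native fragment that the tail serum picks up, but I am not ranking on that fragment.

First I need a starting band for every clone. I will grow each in 2 μM Shield-1, run the lysates beside the parent, and probe duplicate blots with the two antibodies. The tail serum should detect the parental protein. With the repeat antibody, I want a band at roughly native apparent mass plus tag mass, found only in the clones.

If a clone has no such band, I will use the parental lane to confirm that the repeat antibody works, then check integration and expression. If a clone has a native-sized band, I will look for untagged parasites or cleavage of the tag.

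Next I will split each sound clone into cultures with and without Shield-1 and harvest them at matching stages. Serial dilutions of stabilised lysate will give me the linear range and the detection limit. After normalising to loading, I will calculate 1 − (signal without Shield-1 / signal with Shield-1) for each clone. Where a band drops out of sight, I will record the minimum loss that the detection limit supports.

I will keep the clone whose clearly visible fusion band falls furthest on the repeat-antibody blot.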